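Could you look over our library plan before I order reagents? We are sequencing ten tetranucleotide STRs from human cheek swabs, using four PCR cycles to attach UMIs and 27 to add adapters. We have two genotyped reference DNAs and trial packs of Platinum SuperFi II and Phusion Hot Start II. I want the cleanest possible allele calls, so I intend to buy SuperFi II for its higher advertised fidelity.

Measure stutter before ordering, because fidelity describes substitutions and does not predict slippage. Both enzymes proofread and have DNA-binding domains, yet barcoding with SuperFi II can give twice the stutter. Those four cycles can outweigh the adapter PCR even in raw reads, and UMI consensus preserves the ratio.

Barcode both references with each enzyme, keeping the adapter enzyme fixed. At each locus, divide reads one repeat short by all assigned reads, before and after consensus. Favor Phusion initially, but let your measurements decide, since the evidence is narrow and lots may differ.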